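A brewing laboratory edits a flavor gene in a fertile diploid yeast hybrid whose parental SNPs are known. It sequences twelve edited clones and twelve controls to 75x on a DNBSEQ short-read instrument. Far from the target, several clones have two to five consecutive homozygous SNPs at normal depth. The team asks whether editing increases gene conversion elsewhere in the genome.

**Do these patches establish conversion?**

No. Adjacent SNPs share reads and can be miscalled together, even at high coverage. Normal depth only argues against deletion.

**What should enter the comparison?**

Count tracts with at least ten SNPs before merging, in both groups. Report shorter ones separately if independently confirmed.

**Does ten suit this instrument?**

It is only a starting value. Sequence all four spores of a tetrad from several clones. True tracts segregate 4:0, while 2:2 or 3:1 refutes them. Adopt the lowest cutoff at and above which none are refuted.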